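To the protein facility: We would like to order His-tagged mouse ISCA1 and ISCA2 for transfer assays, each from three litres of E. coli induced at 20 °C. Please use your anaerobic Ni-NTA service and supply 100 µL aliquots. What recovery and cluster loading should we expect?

Your order puts two relatives through the same protective process. Kinship doesn't guarantee equal tolerance, even of conditions intended to be gentle.

ISCA2 should purify well. ISCA1 may yield about eightfold less in any case, and it can precipitate during anaerobic purification, leaving you almost nothing. In air it can stay soluble with roughly 80–90% of a [2Fe–2S] cluster per dimer. This is unexplained, and other labs' results with iron–sulfur proteins in air are mixed, so it needs checking on your construct.

Please let us process the ISCA1 pellet as aerobic and anaerobic halves in the same buffers. We would compare spectra first, since air can modify a cluster that stays in the protein. If they differ, we'll default to the anaerobic product. If they match, you'll get the preparation with more soluble, loaded protein. If only air delivers, we'll arrange whole-cell Mössbauer confirmation of the cluster type. Whichever you receive, run your transfer assays without oxygen.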